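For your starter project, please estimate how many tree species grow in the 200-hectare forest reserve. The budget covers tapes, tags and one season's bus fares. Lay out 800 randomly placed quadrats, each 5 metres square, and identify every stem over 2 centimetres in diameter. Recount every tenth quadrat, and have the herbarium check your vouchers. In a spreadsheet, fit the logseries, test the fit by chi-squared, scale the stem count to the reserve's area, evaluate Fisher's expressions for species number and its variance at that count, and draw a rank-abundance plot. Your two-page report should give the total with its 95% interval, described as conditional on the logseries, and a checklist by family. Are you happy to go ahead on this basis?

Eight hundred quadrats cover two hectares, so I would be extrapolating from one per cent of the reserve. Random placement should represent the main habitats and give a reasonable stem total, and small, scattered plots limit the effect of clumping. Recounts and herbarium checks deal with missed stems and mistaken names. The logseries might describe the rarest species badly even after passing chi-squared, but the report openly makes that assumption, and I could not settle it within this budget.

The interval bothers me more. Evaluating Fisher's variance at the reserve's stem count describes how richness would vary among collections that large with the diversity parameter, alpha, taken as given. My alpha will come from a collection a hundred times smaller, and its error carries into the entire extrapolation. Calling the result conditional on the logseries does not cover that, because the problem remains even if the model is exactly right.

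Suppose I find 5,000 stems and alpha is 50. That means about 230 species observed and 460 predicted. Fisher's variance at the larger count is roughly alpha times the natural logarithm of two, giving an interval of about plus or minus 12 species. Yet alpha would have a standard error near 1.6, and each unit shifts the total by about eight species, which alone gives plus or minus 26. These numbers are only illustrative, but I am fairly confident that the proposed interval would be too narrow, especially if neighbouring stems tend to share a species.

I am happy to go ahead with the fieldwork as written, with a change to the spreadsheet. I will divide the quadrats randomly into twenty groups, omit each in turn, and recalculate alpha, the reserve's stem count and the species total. That measures the uncertainty in my fitted curve, but what would remain uncertain if I knew the curve exactly? The species I recorded are certainly in the reserve, whereas the number I missed is only an expectation. Each rare species happens to be present or absent, so I can treat the unseen count as roughly Poisson, with a variance equal to its mean.

In my example, that is about 230 species, giving a standard deviation near 15. Fisher's variance is only about 35 and takes no account of how much I left unsurveyed, so it cannot stand in for this term. I will add the predicted number of unseen species to the jackknife variance and report the total plus or minus 1.96 times the square root of that sum.

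Because this is approximate, I will simulate logseries reserves, sample one per cent of each and refit, checking that about 95% of the intervals cover the true total. The report will still describe the result as conditional on the logseries.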